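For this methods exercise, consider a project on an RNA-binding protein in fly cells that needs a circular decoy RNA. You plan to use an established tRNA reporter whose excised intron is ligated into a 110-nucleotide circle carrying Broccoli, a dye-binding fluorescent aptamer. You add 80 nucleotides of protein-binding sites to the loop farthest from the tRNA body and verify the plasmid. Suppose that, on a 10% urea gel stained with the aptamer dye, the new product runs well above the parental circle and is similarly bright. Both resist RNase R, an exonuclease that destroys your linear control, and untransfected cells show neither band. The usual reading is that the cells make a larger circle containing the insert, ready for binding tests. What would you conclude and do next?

Let's see whether anything other than the intended circle explains that band comfortably. The product should be 190 nucleotides, and it runs well above the 110-nucleotide parent. Could that be too far, suggesting a dimer? Circles are known to migrate disproportionately slowly in dense denaturing gels, and we've increased the length by about 70%. A large shift is what I'd expect, so it gives me no reason to invoke a multimer.

An endogenous RNA that picks up the dye is out, because untransfected cells are blank. A circle that has lost the insert doesn't fit either, since it would run with the parent, and the plasmid is verified.

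The more serious alternative is an unspliced precursor or an excised intron that never closed. Either would contain Broccoli, and RNase R can spare linear RNA whose end is tucked into structure, so digestion of the linear control isn't absolute proof of circularity. But why would processing fail here? From what I know of tRNA splicing, the endonuclease recognizes the tRNA body and the structure at the splice sites, and ligation joins ends held together by the neighboring stem. Our insert sits as far from those features as it can.

It could still misfold them from a distance, but then I'd expect a weaker signal or a mixture of precursor and product. The parental RNA accumulates largely because closure protects it from decay. A linear impostor would have to replace the circle almost entirely, build up to a similar level in cells and survive the exonuclease as well. That is possible, but much less economical than an established reporter continuing to work.

Might the added sites be folded so that the protein can't reach them? The gel can't tell us, since fluorescence only shows that Broccoli folds after the urea is washed out. That is the very question the binding experiment asks, though, so it is no reason to delay it.

I'm reasonably sure the cells are making the larger circle with its insert, and I would move straight on to the binding tests.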